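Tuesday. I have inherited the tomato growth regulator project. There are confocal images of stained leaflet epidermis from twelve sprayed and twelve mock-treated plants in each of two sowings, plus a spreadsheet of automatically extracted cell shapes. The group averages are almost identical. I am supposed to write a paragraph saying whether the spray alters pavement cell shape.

The spreadsheet holds only cells that the program managed to outline. If spraying produces big, convoluted cells and those fail segmentation, the remainder will resemble the mock group however many I measure. The evidence for this is thin and comes from Arabidopsis, so I need to check it in tomato.

I'll overlay the outlines and tally missed or split cells by treatment. Then, with labels hidden, I'll trace every complete, focused cell touching each field's diagonal in ImageJ, aiming for about 100 per treatment per sowing. That gives me area, circularity (4π × area / perimeter²) and solidity (area / convex hull area) for cells the program didn't choose.

I'll compare the two methods' large-area and low-circularity tails. Since a line hits big cells more often, I'll also compare found and missed cells among my tracings.

With plants as replicates, I'll estimate the spray effect both ways. The tracings take priority if the estimates conflict or detection depends on shape. I can write "unaltered" only if their confidence interval rules out a change that matters.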